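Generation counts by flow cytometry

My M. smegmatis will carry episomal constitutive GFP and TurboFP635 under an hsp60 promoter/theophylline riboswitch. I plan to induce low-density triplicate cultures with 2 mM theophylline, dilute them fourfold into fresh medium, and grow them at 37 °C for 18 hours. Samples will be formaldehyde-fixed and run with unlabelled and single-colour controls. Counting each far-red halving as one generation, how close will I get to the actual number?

You will probably undercount badly, perhaps reading one or two generations when roughly five or six have occurred.

Counting halvings requires far-red synthesis to stop. Riboswitch leak without inducer could add a small floor, mainly affecting late generations, but your cells never reach that condition. A fourfold dilution leaves 0.5 mM theophylline, which is enough to sustain substantial induction.

Fluorescence will therefore approach a new steady level as the cells keep dividing. For illustration, if synthesis continues at a quarter of its original rate, six generations leave about 26% of the starting signal, which reads as just under two generations. The actual plateau depends on the riboswitch's dose response, and your cytometry controls cannot correct for it.

Pellet the cells, wash them two or three times and resuspend them in warm, theophylline-free medium, dilute enough to stay in exponential growth. Include an uninduced reporter culture to define the true floor, sample every three hours or so, and check the halvings against colony counts.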